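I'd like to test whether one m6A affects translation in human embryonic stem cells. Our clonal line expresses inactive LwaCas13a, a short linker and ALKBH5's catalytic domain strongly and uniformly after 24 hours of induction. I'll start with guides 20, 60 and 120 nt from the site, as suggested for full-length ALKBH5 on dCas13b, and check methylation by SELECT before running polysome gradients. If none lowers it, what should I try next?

Most people would suspect poor editor expression, but your line's strong, uniform induction makes that unlikely.

Look instead at where the search range came from. When a range is worked out for one kind of material and applied to another, every trial inherits the same bias, and the whole series can miss. Colloid chemists see this when they scale a bead-clumping dose from long polymer chains to short ones. Nothing clumps, because short chains need far more, possibly through penetrating the beads' coating.

Your distances come from an editor with a reported reach of kilobases, so they err on the far side. The isolated domain has a much narrower window, perhaps because its nonspecific RNA binding is weaker. More flanking guides could persuade you to abandon a perfectly editable site.

Put the spacer directly over the methylated adenosine, and preferably do so from the start. This sounds wrong for an enzyme that favours single-stranded RNA, but overlapping guides work with this fusion, whereas a 3-nt gap can be too much. The fine mapping is limited to one site. With your adenosine as 0, try reverse complements of −14 to +13, −10 to +17 and −18 to +9, provided each is unique. Take the one giving most SELECT product into your gradients, and run it with the inactive H204A fusion too, since binding alone might affect translation.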